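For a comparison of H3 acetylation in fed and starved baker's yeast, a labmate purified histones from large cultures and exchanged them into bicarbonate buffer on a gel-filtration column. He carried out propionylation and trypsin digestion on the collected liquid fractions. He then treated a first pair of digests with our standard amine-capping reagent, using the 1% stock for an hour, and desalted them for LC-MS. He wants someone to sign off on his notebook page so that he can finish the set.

Label the rest the same way, adding 3 µl of fresh 1% (v/v) phenyl isocyanate in acetonitrile to each 10 µl of digest at pH 8.5 and incubating at 37 °C for 60 minutes. Keep the reagent in the fume hood, because it is toxic to breathe.

The case that would change this advice is a digestion performed inside polyacrylamide pieces. Peptides recovered from those are only partly capped under standard conditions, which weakens their labeled peaks, and they warrant 5% reagent for 90 minutes. Here, gel filtration merely exchanged the buffer around intact proteins. Trypsin acted on clean histones in liquid, which is the situation the standard recipe was made for.

He should finish each reaction with 8 µl of 1% trifluoroacetic acid, dilute the organic solvent, and desalt as before. His routine search should treat the N-terminal addition of 119.0371 Da as variable, so that any ordinary reaction failure can be seen. The page can be signed, and the first pair can be analyzed with the others.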